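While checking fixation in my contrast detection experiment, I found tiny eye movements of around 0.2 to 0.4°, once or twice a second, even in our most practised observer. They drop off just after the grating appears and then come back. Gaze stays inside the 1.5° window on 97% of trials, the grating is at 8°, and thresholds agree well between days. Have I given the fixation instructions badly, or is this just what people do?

This is just what people do, and your instructions are fine. Those are microsaccades, and 0.2 to 0.4° once or twice a second is ordinary, even in practised observers. The dip after the grating appears is known as microsaccadic inhibition. The rate typically bottoms out around 100 to 200 ms after onset and then recovers, often with a brief rebound.

Movements that small hardly change the eccentricity of a grating at 8°. One that coincides with a brief presentation can reduce sensitivity on that trial, but with 97% of trials inside the window and repeatable thresholds, I'd carry on unchanged. Exclude blinks and window breaks as usual, keep the microsaccade trials, and report the window size and percentage excluded.

Do save the raw traces. If a reviewer asks, you can refit thresholds without the trials that have a microsaccade within about 100 ms of the presentation.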